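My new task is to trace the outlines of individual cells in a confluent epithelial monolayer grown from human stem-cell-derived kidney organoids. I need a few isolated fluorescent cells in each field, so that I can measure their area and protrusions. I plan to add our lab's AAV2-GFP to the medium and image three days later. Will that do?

Isolated cells are the requirement here, and each needs dark neighbours. If I wanted the whole sheet labelled, I would use AAV6, which reaches nearly every cell in these monolayers at a dose where AAV2 reaches about a tenth. But continuous green would hide the boundaries I have to trace, so scattered labelling suits me. I'll start at 100,000 vector genomes per cell, image at 72 hours beside an untreated well, and trace only green cells that touch no others, lowering the dose if they crowd. I'm keeping the AAV2.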